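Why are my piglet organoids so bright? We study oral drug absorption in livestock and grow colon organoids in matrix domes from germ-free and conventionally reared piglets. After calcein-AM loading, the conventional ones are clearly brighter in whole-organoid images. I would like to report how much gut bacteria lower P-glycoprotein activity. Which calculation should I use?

Best answer: Measure rhodamine 123 transport across monolayers before claiming a change in either direction. Calcein-AM fluoresces only after esterases cleave it, and colonization can strongly induce carboxylesterases alongside P-glycoprotein (P-gp). Your brighter organoids could even be pumping more. Dome cultures also usually export into their own lumen, which your images include.

Seed each piglet's cells on separate permeable inserts, then confirm a tight barrier and apical P-gp staining. Run rhodamine, which needs no activation, in both directions, with and without tariquidar. Permeability is the linear transport rate divided by both membrane area and starting donor concentration. Divide basolateral-to-apical by apical-to-basolateral permeability, and compare between groups how far tariquidar lowers this ratio toward one.

Just adding tariquidar to your calcein assay may not help, because faster cleavage also shrinks the inhibitor response.

The esterase explanation rests on limited mouse evidence, so check your own cultures for esterase expression and initial lysate hydrolysis rates per unit protein. For now, report a brightness difference that cannot distinguish dye activation from export.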